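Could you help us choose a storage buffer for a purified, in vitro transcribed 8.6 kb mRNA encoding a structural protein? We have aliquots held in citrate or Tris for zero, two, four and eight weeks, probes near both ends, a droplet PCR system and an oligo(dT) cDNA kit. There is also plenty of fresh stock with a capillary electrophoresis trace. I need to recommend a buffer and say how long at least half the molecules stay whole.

Your shelf life depends on the intact fraction, so settle that measurement first. Oligo(dT) cDNA may stop before the far end, and at this length you could miss half the intact molecules or more. Fresh material could appear expired.

1. Try one-step RT-ddPCR, partitioning the RNA before copying it. With Poisson correction, two-region linkage can come close to electrophoresis at this size.
2. Check it against your fresh stock and a deliberately degraded portion, also sized by electrophoresis. One-step and two-step can both exaggerate breakage, and performance varies between labs for unexplained reasons.
3. Keep positive droplets below 20%. Let a, b and c be the fractions negative for the 5′ probe, the 3′ probe and both. Linked copies per droplet are L = ln[c/(ab)], and L/(−ln b) is the intact share of molecules carrying the 3′ region.
4. Plot that share against time, and choose the buffer that stays above one half longest.

Tube synthesis with SuperScript IV and one gene-specific 3′ primer suits overlapping cellular transcripts, but its support ends near 3 kb.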